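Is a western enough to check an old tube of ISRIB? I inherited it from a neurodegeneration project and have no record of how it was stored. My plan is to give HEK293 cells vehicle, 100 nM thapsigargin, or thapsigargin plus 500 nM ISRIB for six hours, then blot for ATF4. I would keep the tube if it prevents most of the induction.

Judging ISRIB by ATF4 is standard, but it can mislead in primary neurons, where ATF4 may persist while translation partly recovers. Reports on that are mixed, so check both outputs if you ever use neurons. Your cells are HEK293, in which active ISRIB suppresses ATF4 at these doses, so go ahead. Normalize to a loading control, confirm that thapsigargin induced the band, and keep the tube if ISRIB largely prevents that rise. If the band stays strong, repeat beside fresh stock.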